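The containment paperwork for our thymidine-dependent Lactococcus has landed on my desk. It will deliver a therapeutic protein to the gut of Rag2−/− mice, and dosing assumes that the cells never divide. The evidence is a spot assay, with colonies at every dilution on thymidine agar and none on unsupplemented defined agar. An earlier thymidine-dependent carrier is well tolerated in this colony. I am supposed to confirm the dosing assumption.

What have the blank spots actually ruled out? They tell me revertants are rare. They say nothing about a gut where food, shed cells and other microbes may supply a little thymidine. The carrier could divide there and still pass this same test afterward.

The missing number is the lowest concentration that supports growth, measured beside the earlier carrier. I will pour defined agar with no thymidine and with twofold increments from 0.25 to 512 µM. Both strains get two washes, then matched spots on duplicate plates, in three independent runs. I will inspect them under a microscope, because three or four doublings will not make a visible colony.

If microcolonies outgrow the zero control at low micromolar concentrations, or far below what the earlier carrier needs, I will assume slow replication and recommend the more demanding strain. That is a judgment, since no safe threshold is established. I will check it in a month-long pilot at our dose, with wild-type controls, humane endpoints and serial counts, replating isolates with and without thymidine.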